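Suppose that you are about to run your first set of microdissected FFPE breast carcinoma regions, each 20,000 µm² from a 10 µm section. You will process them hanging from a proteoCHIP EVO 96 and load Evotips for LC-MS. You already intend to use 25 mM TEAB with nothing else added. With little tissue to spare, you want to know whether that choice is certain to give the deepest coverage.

It is the right starting choice, but it is not guaranteed, because laboratories get differing results. In this preparation, protein and peptide identifications peak without dodecyl maltoside (DDM), the detergent commonly used against adsorption. They slip at 0.02% and decline further towards 0.2%, for reasons that remain unsettled.

1. Prepare 25 mM TEAB without DDM. This is about the best concentration, and you can expect roughly a tenth more protein groups and a quarter more peptides than with ammonium bicarbonate.
2. Before committing scarce samples, set aside at least ten matched regions from a less valuable section. Assign half to plain buffer and half to buffer with 0.02% DDM, and take them through the following steps together, so that batch differences cannot decide the outcome.
3. Cover each region with 13 µL of buffer. If you collect directly into the droplet, begin with 15 µL and finish within about 40 minutes, to allow for evaporation.
4. Invert the chip over a 96-well plate prechilled to −20 °C. Heat on a 90 °C block, with the block's lid off, for 40 minutes to undo formalin crosslinks. Allow five minutes of cooling before adding enzyme.
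5. Add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL. Keep DDM out of this solution too, since it also costs identifications when added after heating. Digest in the hanging droplet at 37 °C for one hour.
6. Add 1 µL of 10% formic acid to end digestion, and spin into conditioned Evotips for clean-up and LC-MS.
7. Search the two conditions separately, so that neither borrows identifications from the other. Compare protein groups, peptides and your target proteins by number, because a class can gain in share merely through a fall in the total.

Process the valuable samples without DDM, as you intended, unless it raises the identifications you need by more than the replicates differ among themselves.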